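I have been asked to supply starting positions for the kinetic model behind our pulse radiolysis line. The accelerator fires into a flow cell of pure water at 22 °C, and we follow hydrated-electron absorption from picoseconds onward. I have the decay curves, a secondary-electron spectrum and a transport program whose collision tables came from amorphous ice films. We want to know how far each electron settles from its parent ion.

Recombination depends on that separation, and the separation depends on how quickly electrons lose their direction. Ice elastic values deflect them too little for the liquid, even when properly used with isotropic scattering. Below 20 eV my distances could be severalfold too long, leaving too little recombination. A multiplier would repair only one energy window.

So I need elastic mean free paths λ derived from liquid microjets, along with their own angular distributions. I will set σ = 1/(nλ), with n = 33.4 nm⁻³, draw θ by inverting the cumulative distribution of (dσ/dΩ)sin θ, and draw the azimuth uniformly. The ice vibrational losses can stay.

Before touching our decay curves, I want two checks. Electrons starting below 2.5 eV should reproduce photoinjection distances. Those starting at 8–14 eV should give a root-mean-square separation near the radiolysis value of 7–8 nm, which I will recheck with our whole spectrum. Experience with this approach differs between laboratories, so I will put both the old and new tables through those checks.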